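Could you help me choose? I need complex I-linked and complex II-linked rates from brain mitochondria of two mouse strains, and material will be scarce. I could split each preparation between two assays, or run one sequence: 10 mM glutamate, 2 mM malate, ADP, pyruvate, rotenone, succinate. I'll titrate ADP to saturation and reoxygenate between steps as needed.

Most people would worry about oxygen running out in a long sequence, but your reoxygenation covers that.

The other question is what one stage leaves behind, since products trapped in unchanged liquid can slow whatever follows. For that to spoil a comparison, an inhibitor has to build up without adequate removal. This probably happens when brain mitochondria start on α-ketoglutarate and malate: oxaloacetate inhibits complex II despite rotenone, lowering rates and concealing differences.

You, however, start with glutamate and add no α-ketoglutarate. Glutamate removes oxaloacetate by transamination, and yours is the recommended background for this comparison. Use the single sequence and save your material. Record the complex I-linked rate with 2 mM ADP, or your titrated dose, and 10 mM pyruvate. Then add about 1.5 µM rotenone and 10 mM succinate, and compare the strains at the plateau.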